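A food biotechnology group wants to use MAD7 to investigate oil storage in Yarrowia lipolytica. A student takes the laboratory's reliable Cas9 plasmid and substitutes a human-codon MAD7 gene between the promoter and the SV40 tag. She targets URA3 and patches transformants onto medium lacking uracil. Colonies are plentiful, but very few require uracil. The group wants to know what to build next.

**1. Why is it insufficient to keep the Cas9 design and optimize the codons?**

A nuclear localization signal (NLS) that suits one nuclease may serve another badly. In Komagataella phaffii, exchanging SV40 for the native Set7 signal can raise disruption by human-codon MAD7 about tenfold or more. Recoding for that host can instead suppress editing and make transformants scarce. Toxicity from excess nuclear enzyme is an untested explanation, so stronger expression and extra signals are not assured remedies either. The student should vary the NLS first.

**2. How should she find a better construct?**

She should build reading frames comprising a start codon, human-codon MAD7, one C-terminal NLS and a stop codon. Candidates should include SV40, Set7 and a Yarrowia signal. Ideally, she should pair each with several coding sequences, since the best signal can depend on the gene. Support for Set7 is thin even in K. phaffii, and no native signal is certain to win here.

A reasonable starting guide uses the developer's E. coli scaffold between ribozymes. She should try at least two 21-nucleotide spacers next to protospacer adjacent motifs beginning with three thymines, avoiding those beginning with cytosine. With the promoter and guides matched across constructs, she should test 40–70 random transformants each for uracil requirement, just as GUT1 disruption is scored on glycerol in K. phaffii. She should also count total transformants, because low yield may indicate toxicity.

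**3. What remains before she can trust it for lipid genes?**

She must measure disruption at other loci, where it may be much lower. At frequency p, examining ln(0.05)/ln(1−p) colonies gives a 95% chance of at least one mutant, so 20% calls for 14. She should confirm frameshifts by sequencing, since MAD7 can leave in-frame changes. Her working Cas9 remains the sensible default wherever licensing and target sites allow.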